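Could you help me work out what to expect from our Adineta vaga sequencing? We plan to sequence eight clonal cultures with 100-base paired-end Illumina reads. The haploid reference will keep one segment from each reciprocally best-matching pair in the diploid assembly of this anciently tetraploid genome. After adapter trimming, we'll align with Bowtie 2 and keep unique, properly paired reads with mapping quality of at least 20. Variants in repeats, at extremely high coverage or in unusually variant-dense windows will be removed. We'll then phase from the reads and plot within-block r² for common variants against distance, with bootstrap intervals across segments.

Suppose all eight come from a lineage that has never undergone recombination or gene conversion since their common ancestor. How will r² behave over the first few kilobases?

Without recombination or gene conversion, all sites along a segment share one genealogy. Two variants can have low r² because they arose on different branches, but their separation has no bearing on that. A convincing decay would therefore have to enter through mapping or phasing, and bootstrapping would not expose it, since the same error could recur across segments.

Working backwards, one candidate is reads from a duplicate landing on the wrong copy. Mapping quality cannot flag this if their true source is absent from the haploid reference. However, the ancient duplicates in Adineta vaga are far more divergent than its alleles, so most 100-base pairs from them will not align acceptably to the wrong copy. Recent duplicates and conserved patches can, but they tend to produce excess depth or dense variants, which are filtered. To reshape the curve, the survivors would have to supply a substantial share of common variant pairs and be concentrated at particular distances. A small residue is much more likely.

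The other candidate is phase switching, which does accumulate with distance and is invisible to those filters. For sites heterozygous in all eight cultures, halving r² would require roughly 15% of individual phase assignments to be wrong at that separation. With adequate coverage, most links have several supporting fragments, and unbridged gaps end a block. A slight sag from weak links is plausible, but errors on that scale are unlikely. Restricting the plot to strongly supported links would reveal their contribution.

The expected result is an essentially flat r² over the first few kilobases, at a height set by the genealogy and allele frequencies and not necessarily near one. Intervals will widen with distance as fewer blocks contribute. Mismapping between duplicates is unlikely to turn this into a pronounced decay.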